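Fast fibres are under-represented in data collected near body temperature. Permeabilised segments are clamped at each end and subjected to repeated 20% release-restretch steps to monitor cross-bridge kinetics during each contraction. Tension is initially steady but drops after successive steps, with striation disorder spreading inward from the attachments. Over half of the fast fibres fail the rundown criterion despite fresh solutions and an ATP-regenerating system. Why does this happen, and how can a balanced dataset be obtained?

The repeated release-restretch steps are most likely tearing sarcomeres beside the clamps. Clamping weakens the ends, and each restretch overextends them further, so disorder spreads inward. Warm fast fibres are especially vulnerable to large steps because they shorten and redevelop force so rapidly. The stepwise loss starting at the attachments argues against substrate depletion.

Replace the monitoring steps with oscillations of 0.05% of fibre length. Steps of 0.2 to 0.5% are an alternative, but check survival first. Both give different rate constants from ktr, so if you need ktr, measure it once at the end. A few fast fibres activated for equal times with and without large steps will confirm the cause.

Also fix just the tips with glutaraldehyde and attach T-clips on the fixed portion. A little dye in the fixative shows how far it has spread. Activate once at 15°C, relax, reset sarcomere length and warm in relaxing solution. With these precautions and tiny oscillations, healthy human IIA fibres should tolerate about three minutes of activation at 37°C with few losses, much like type I. Pilot IIX fibres or other species separately.

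Should losses stay high, inspect fixation and handling, then try activating at 0 to 5°C, jumping to the test temperature for a few seconds, and relaxing promptly. Collecting at 25 to 30°C with a subset at 37°C is a last resort, since cooling can change how kinetics respond to an intervention.

Use the revised protocol for all types and keep the rundown criterion. Type every fibre, including failures, report exclusions by type, and meet a quota per donor. Oversampling alone would only select unusually robust survivors.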